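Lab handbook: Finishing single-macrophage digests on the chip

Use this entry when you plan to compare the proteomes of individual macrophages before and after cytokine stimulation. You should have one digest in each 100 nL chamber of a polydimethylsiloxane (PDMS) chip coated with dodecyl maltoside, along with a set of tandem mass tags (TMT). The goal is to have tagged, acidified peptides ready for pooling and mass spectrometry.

Reaching for hydroxylamine out of habit can spoil this preparation. Together with formic acid, it darkens PDMS channels and creates bubbles that can drive a digest from its chamber or impede collection.

1. Incubate with TMT for one hour in 10% acetonitrile and 100 mM triethylammonium bicarbonate (TEAB). This gives each cell's peptides their identifying tag.
2. Dispense 20 nL of 200 mM Tris into each chamber as the only quencher. Its primary amine removes reactive TMT, and using it prevents the bubbles and darkening even though TEAB and acid will both be present.
3. Set a timer for one hour. Chip mixing can be slow, and it isn't established how soon the quench finishes, so the brief wait used in tubes should not be borrowed.
4. Add 10% formic acid to a final 5%, then hold for 55 minutes at 40 °C. This acidifies the quenched samples ahead of pooling.

Before every run, read the label on the quench reservoir and connect it only if it says Tris.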